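What does a response to a blocker actually prove? Give a zebrafish ventricle JNJ303, which blocks the mammalian potassium current IKs, and its action potential lengthens. You might credit IKs, yet the drug hardly touches the fish channel. Some other target, still unidentified, is probably responsible.

Or add catalase to honey to destroy its peroxide, and watch bacteria grow sooner. Catalase also eases inhibition by methylglyoxal, another ingredient, for reasons that remain unproven, so peroxide can get too much credit. Each time, we have named the effect after the reagent's reputation, though the assay responds to other things too.

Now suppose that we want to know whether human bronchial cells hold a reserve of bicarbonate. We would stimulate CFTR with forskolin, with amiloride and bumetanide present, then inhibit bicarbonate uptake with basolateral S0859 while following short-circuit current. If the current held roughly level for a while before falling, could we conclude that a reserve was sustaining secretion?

That inference treats S0859 as doing one thing, just as we treated JNJ303 and catalase. But current, like action potential length or bacterial growth, has several inputs. The difference is that here the extra effect is short-lived and runs against the intended one. In these cultures S0859 evokes a small rise even when CFTR is blocked. CaCCinh-A01 inhibits it, which points tentatively to calcium-activated chloride channels. Lay that rise over an immediate decline and you can get a pause with no reserve at all.

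So first record the response in matched inserts under CFTRinh-172. Ordinarily you could discard the early window, but your question lives there. Try apical CaCCinh-A01, checking that it abolishes the rise and leaves CFTR current intact. Or subtract the blocked trace as an approximation, provided it returns to baseline, since in some preparations S0859 lowers current without CFTR. If neither works, report plateau inhibition and leave the pause uninterpreted.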